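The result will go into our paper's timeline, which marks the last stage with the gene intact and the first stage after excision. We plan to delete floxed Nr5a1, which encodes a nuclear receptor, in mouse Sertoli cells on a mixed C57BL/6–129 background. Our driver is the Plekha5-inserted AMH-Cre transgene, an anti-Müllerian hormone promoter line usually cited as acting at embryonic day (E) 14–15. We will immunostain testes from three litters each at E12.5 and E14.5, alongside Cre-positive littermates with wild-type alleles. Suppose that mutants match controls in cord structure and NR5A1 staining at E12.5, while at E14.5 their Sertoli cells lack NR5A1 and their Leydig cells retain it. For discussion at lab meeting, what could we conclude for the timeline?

Cre can damage DNA, and the transgene's insertion may disturb Plekha5, but the Cre-positive littermates share both features, so neither explains loss of NR5A1 in mutants alone. The mixed background can shift the pace of testis development, although littermate comparisons across three litters make that an unlikely source of a clear, cell-specific difference. Retained Leydig staining also shows that the antibody worked in the E14.5 sections. Excision in Sertoli cells by that stage is therefore well supported.

The earlier boundary depends on what the antibody detects. It binds protein regardless of whether the gene that encoded it is still present. After excision, existing messenger RNA continues to be translated, and existing protein must decay or be diluted by division. If the combined half-life were twelve hours, purely for illustration, a cell that lost both alleles six hours earlier would retain about 70% of its signal, which could easily look normal. A cell with only one allele excised would be harder still to distinguish. Normal cords add little, because structural changes would follow protein loss.

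That lag matters only if Cre could be active so early. The AMH promoter responds to SOX9 and NR5A1 itself, and endogenous Amh switches on at about E11.5 to E12.5. The transgene could plausibly follow it, though labs report mixed results on such early activity in this line. The usual E14–15 date describes when activity is evident and does not exclude an earlier start. Indeed, absence of protein at E14.5 requires Cre production, recombination and decay all to have happened beforehand.

The timeline can state with confidence that Sertoli NR5A1 protein is present at E12.5 and lost by E14.5, making E14.5 the first sampled stage with demonstrated excision. It should not mark E12.5 as the last stage with the gene intact, since there is a real risk that recombination has already begun. That label would need PCR for the floxed and deleted alleles in Sertoli cells from E12.5 and earlier gonads, and should otherwise be left off the figure.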